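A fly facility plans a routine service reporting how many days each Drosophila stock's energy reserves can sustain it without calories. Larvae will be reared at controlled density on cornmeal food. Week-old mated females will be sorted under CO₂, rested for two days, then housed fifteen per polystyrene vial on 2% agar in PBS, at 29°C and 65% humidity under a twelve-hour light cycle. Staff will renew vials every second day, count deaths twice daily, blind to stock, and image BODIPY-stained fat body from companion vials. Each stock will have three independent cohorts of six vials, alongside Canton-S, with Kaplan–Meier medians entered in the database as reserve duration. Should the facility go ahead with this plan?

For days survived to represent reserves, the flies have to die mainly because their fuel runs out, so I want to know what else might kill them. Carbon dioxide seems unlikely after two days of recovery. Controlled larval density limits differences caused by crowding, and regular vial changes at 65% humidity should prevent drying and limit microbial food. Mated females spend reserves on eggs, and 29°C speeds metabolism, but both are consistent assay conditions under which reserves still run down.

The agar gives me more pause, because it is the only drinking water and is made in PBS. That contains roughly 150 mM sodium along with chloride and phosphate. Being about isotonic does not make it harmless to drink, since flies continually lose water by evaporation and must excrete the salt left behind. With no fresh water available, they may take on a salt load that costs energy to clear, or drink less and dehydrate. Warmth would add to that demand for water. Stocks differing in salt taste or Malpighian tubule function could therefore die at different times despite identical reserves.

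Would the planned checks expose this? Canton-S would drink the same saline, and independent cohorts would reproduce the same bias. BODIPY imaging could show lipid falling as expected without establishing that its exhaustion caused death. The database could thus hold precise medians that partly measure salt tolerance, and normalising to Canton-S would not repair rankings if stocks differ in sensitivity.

Would plain water agar solve this? It removes the salt load, but the flies would keep excreting ions with almost nothing to replace them. PBS itself supplies no calcium, magnesium or trace metals. Both media therefore withhold more than calories, and either could kill flies with fuel still unspent. I cannot tell in advance whether excess salt or missing minerals matters more, but the consequence is testable. If the same stock lives longer on one calorie-free medium than another, the shorter time cannot reflect its reserves alone.

I would hold the launch and first run Canton-S and a few contrasting stocks on PBS agar, water agar and 2% agar containing the salts and trace metals of the chemically defined holidic diet. The media should be matched for pH, with no energy source, including acetic acid. The facility should adopt whichever supports the longest survival and report its medians as specific to that medium.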